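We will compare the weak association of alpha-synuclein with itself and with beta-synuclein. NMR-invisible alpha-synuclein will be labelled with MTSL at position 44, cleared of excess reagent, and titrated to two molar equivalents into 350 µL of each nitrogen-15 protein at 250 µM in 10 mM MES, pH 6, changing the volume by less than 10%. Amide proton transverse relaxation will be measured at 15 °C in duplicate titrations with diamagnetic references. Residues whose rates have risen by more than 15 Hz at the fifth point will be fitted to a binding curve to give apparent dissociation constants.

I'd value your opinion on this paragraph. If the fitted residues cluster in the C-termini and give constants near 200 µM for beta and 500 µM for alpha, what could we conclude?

The main question is whether the rate increases reflect association or merely random encounters with added spin label. At roughly 0.5 mM nitroxide, random encounters should contribute on the order of 1 Hz or less, rising linearly and affecting much of the chain. Increases above 15 Hz that cluster in the C-termini and follow a binding curve are well beyond that background. The diamagnetic references account for viscosity changes, and dilution is small.

Two equivalents would give roughly 60% occupancy for beta and 45% for alpha in a one-to-one model. The plateaus are therefore extrapolated, so report the constants with fitting intervals and the agreement between duplicates, retaining the word "apparent".

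You could conclude that the region around alpha-synuclein residue 44 makes weak, transient contacts with the C-termini of both proteins. The fits favour beta-synuclein by roughly two- to threefold under these low-salt conditions, a modest preference of about 2 kJ/mol that is consistent with its more acidic tail.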